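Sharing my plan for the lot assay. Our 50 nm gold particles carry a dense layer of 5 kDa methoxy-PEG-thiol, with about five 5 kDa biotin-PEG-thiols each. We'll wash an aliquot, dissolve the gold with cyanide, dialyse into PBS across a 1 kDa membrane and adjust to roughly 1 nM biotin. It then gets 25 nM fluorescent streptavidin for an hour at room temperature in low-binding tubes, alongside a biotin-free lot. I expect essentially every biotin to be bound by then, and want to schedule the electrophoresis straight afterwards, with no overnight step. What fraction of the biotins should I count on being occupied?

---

My first concern is biotin that is present but cannot be reached. On intact particles, a biotin on a chain no longer than its densely packed neighbours could be screened and bind slowly. Here, though, the gold is dissolved first, so the brush is gone. The chains should be free thiols or disulfides of about 5 to 10 kDa, which a 1 kDa membrane should retain while cyanide and dissolved gold leave. I expect biotin to survive ordinary cyanide etching.

The methoxy-PEG stays too, so could it interfere? Each particle has about 8,000 square nanometres of surface, carrying perhaps 10,000 to 20,000 chains. At 1 nM biotin, that means 2 to 4 µM PEG, or at most about 0.02 mg/mL, far too little for crowding or added viscosity. That excess also makes disulfides bearing two biotins very rare.

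Next comes the rate. Free biotin binds at around ten million per molar per second. Even if the PEG tail slows that a hundredfold, 25 nM streptavidin gives a half-time of about five minutes, without crediting its four sites. An hour is then roughly thirteen half-times. The protein is barely depleted, dissociation should be slight over this period, and the tubes limit adsorption.

Could something else look like a complex on the gel? Streptavidin aggregates or nonspecific association with PEG might, but both would also appear with the biotin-free lot. With streptavidin in such excess, most complexes should contain one biotin chain, so multiple occupancy should cause little undercounting. Only about 4% of the streptavidin will be bound, so a dominant free band is expected even at completion.

I would count on essentially all the biotins being occupied, 95% or more, and I am fairly confident given the kinetic margin. Go ahead with electrophoresis straight after the hour.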